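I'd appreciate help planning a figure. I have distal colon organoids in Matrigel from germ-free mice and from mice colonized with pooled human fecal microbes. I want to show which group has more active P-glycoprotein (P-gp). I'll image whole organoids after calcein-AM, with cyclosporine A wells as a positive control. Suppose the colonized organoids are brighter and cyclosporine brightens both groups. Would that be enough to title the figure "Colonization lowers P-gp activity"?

It wouldn't, although that is the pattern to expect. Cyclosporine A does brighten both groups, but it isn't selective for P-gp, and a response in each doesn't explain the difference between them. Meanwhile, colon tissue from colonized mice has more P-gp, despite their brighter organoids.

Two things get in the way of your title. The dye becomes fluorescent through esterase activity, which might differ between your groups. Your organoids are also probably apical-in, so the pump delivers dye toward their closed interior and need not dim the whole structure.

Set up four conditions: each group with vehicle, and each with a saturating dose of a selective P-gp inhibitor. Use the same imaging settings throughout. Subtract germ-free from colonized brightness in vehicle, then do the same under inhibition. If a gap persists, something beyond P-gp is contributing.

With the panels you've described, have the legend say that hydrolysis and efflux cannot be told apart and that relative P-gp activity is unknown. If the images look as you suppose, use the title "Organoids from colonized mice appear brighter after calcein-AM loading."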